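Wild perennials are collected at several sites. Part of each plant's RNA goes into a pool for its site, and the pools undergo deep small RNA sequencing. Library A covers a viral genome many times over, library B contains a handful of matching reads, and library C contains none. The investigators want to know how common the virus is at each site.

**1. Can the sites be ranked by infection from these libraries?**

No. A establishes at least one infected plant, while B and C leave the number undetermined. Read yield combines virus abundance with host silencing activity, so C could contain more infected plants than A.

**2. Does dividing A's signal by its pool size show what one infected plant would contribute to C?**

No. That calculation accounts for dilution but assumes that the plants have similar yields. Yields can differ by orders of magnitude, enough for an entirely infected pool to appear negative. Weak silencing in long-standing infections is one possible explanation, though it remains unproven.

**3. What would provide a defensible prevalence?**

Screen A, B and C alike by RT-PCR, with primers checked against the assembled genome. Include positive and negative controls, verify products by sequencing, and re-extract surprising positives. Next, test the reserved extract of each plant in every pool that amplifies, even if its library was empty. For k positives among n plants tested, report k/n with a binomial interval.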